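When does a poor response mean only "not yet"? Chemically stimulated horse blood gives a burst of immune activity that peaks, for unknown reasons, after nearly an hour. A half-hour recording, ample for pigs, catches only the rise and makes the cells look feeble.

In certain mutant mice, the uterus becomes ready for embryos a day late. An injected implantation signal fails on the customary day, yet works on the next. Both subjects are misjudged by a timetable made for quicker ones.

**Exercise.**

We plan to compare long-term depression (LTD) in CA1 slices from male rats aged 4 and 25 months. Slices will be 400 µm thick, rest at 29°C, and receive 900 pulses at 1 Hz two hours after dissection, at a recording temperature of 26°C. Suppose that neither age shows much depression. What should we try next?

**Solution.** The plan tests once, at a conventional hour. Any ability still developing at that hour will be scored as weak or missing. Here the two-hour rest is the borrowed timetable, and both ages would wrongly seem incapable. As with the mice, the stimulus itself must wait, so recording longer after the train is no substitute.

This LTD takes hours to emerge after slicing, and longer in aged tissue. Moving everyone to four hours would therefore produce an age deficit that largely vanishes by six. Keep the stimulus unchanged, hold slices at 28–30°C, and start trains 5–7 hours after dissection, balancing times across ages. First plot pilot LTD against time since dissection, and confirm that both curves have flattened.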